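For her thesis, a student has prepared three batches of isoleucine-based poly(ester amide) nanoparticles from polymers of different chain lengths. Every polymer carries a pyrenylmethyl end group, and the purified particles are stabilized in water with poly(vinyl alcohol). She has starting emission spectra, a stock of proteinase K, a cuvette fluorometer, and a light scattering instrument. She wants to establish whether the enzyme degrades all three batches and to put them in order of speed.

Question 1. The usual approach looks for a drop in pyrene's I_III/I_I as the dye leaves a hydrophobic core. Why would that miss degradation here?

Answer. The intact particles already read about 0.61, much like pyrene in water, perhaps because of polar backbone groups, absorbed water, or labels at the surface. Hydrolysis raises the ratio to about 0.67–0.69. She should therefore look for a rise of roughly 10% from each batch's own baseline.

Question 2. How should she collect the data?

Answer. She should excite at 339 nm and scan 350–450 nm in fine steps, using excitation and emission bandwidths of 2.5 and 5 nm. After checking the band maxima, she calculates R = I(387 nm)/I(376 nm) for intact particles. Evidence covers only a few related polymers, so she confirms direction and range with particles held in 2 mM NaOH for 24 hours at 37 °C. She then digests about 6.5 µg/mL particles with 167 µg/mL enzyme in water at 37 °C, alongside enzyme-free controls. Neither enzyme nor base should cause an immediate shift, and all readings must be at one temperature. She scans every few minutes initially, then regularly until R levels off, allowing many hours.

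Question 3. How does she turn the curves into a ranking?

Answer. She plots ΔR = R(t) − R(0). A rise of 0.03–0.08 that is absent from controls indicates degradation, and three replicate standard deviations is a reasonable but unvalidated threshold. The batch that peaks first ranks fastest. R can later recede toward 0.65, possibly through fragment aggregation, so a single value may be early or late. She must not convert it to percent degraded or call the decline recovery. Parallel light scattering at fixed detector settings may still show roughly a third of the initial count rate at the peak, so degradation is unfinished. She should distrust late size estimates and confirm cleavage by mass spectrometry.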